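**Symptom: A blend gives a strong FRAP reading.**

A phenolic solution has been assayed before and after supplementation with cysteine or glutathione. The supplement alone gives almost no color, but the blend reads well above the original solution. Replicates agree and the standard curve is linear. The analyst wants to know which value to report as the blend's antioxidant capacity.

Such readings arise when a small thiol and a phenol react together during the assay. A twofold molar excess of thiol can about double the signal, and some pairs approach fivefold. The mechanism is unproven, and simple recycling arithmetic tends to predict too little. Treat the excess as assay bias that blank subtraction cannot remove.

**Confirm it.** At matched final concentrations, calculate 100 × (mixture − sum)/sum for several ratios. Typical sizes come from only a few pure compounds, so measure your own.

**Report a total by CUPRAC.** Use 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate per 2 mL of diluted sample. Measure at 450 nm after 30 minutes.

**Report phenolics after masking.** Before the FRAP reagent, add about 2.5 moles of mercury(II) acetate per mole of thiol. If thiol content is unknown, vary the dose to find a plateau without cloudiness. The blank should stay unchanged, and a masked standard blend should agree with its phenol within about 10%. Mercury is highly toxic and belongs in hazardous waste.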